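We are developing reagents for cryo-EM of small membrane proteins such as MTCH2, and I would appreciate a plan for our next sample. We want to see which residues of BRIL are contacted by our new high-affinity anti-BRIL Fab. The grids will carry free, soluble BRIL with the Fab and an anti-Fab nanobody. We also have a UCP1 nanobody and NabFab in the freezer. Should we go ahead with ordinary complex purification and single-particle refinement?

Yes, go ahead. BRIL disappoints when it is fused to a small membrane protein and you need to model that partner. With human MTCH2, the BRIL comes out clearly while the membrane protein is too blurred to build, and the remedy is to graft in a relative's nanobody-binding loop and enlarge the nanobody.

Your BRIL is free, and it is itself the molecule you want to see. The sample has no fusion junction to bend and no membrane protein that needs steadying. The Fab binds directly to the surface of interest, so the UCP1 nanobody and NabFab can stay in the freezer.

Mix the Fab with a modest excess of BRIL and anti-Fab nanobody, isolate the complex by size exclusion and freeze the peak. Collect as you normally would, then carry out motion correction, CTF estimation, classification and refinement. Build BRIL and the Fab variable domains into the map, and report the BRIL residues within 4 Å of the Fab as the contact surface.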